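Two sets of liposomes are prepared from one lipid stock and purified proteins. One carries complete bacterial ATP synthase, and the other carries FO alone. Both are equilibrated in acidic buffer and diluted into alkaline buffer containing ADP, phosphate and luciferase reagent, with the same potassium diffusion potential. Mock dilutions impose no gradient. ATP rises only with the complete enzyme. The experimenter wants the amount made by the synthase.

Write each measured ATP change as ΔATP = S + M + B, where S comes from the synthase, M from other metabolism, and B from assay background. Removing the matched mock change cancels B and leaves R = S + M. Without F1, S is zero, so

R(complete) − R(FO alone) = S + M(complete) − M(FO alone).

The difference equals S whenever the two M terms match. In starved cells they may not, because deleting F1 can also impair substrate-level ATP production. That is why cell experiments need both F1 and FO deletions, with a glucose pulse to qualify either as background.

These liposomes, however, were assembled from lipid and purified protein. They contain no glycolytic pathway or stored fuel, so M is zero in both. Glucose would have nothing to test, and ordinary subtraction is valid:

S = R(complete) − R(FO alone).

Convert luminescence to ATP using standards in the final buffer, subtract each mock change, and take the difference at equal liposome amounts. Report that as ATP made by the synthase, per milligram of enzyme.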